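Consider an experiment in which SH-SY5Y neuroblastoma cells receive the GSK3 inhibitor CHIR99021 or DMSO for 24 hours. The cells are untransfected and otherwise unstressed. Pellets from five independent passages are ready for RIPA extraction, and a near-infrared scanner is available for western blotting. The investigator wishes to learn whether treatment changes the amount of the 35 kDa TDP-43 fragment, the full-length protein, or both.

Most investigators would reach for Proteintech 10782-2-AP, a popular rabbit polyclonal whose immunogen overlaps the fragment. It suits full-length protein but can miss the fragment at basal levels, for reasons that are unknown. GSK3 inhibition can remove over half of the fragment with little change in full-length protein, so this choice favours a false conclusion of no effect. The first step below matters most.

1. Select the mouse monoclonal Abcam ab57105, particularly if you can run only one blot.
2. Separate cleared RIPA lysates on a 4–12% gel and wet-transfer to PVDF. Apply primary antibody at 1:1,000 overnight at 4°C, followed by a near-infrared anti-mouse secondary.
3. Record an unsaturated image of the 43 kDa band. Seeing the fragment will probably require an overexposed view. Measure each band from raw data in which it is unsaturated, and check for spillover from 43 kDa.
4. Verify that the vehicle fragment would remain measurable after losing more than half its signal. If it is absent, question the antibody first. Longer exposure raises background too.
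5. Subtract local background. Calculate full-length/loading control, fragment/loading control and fragment/full-length, each relative to vehicle. Agreement between the last two argues against a normalisation artefact. Plan on four to six biological replicates for an effect this large.
6. If material permits, confirm band identity by TDP-43 knockdown. A caspase-generated fragment should rise with staurosporine and fall with Q-VD-OPh.

Evidence for this antibody preference is limited, and findings across laboratories are mixed. Check it by probing duplicate vehicle lanes with both antibodies, especially with new lots, nitrocellulose or insoluble fractions. The polyclonal may be adequate when fragments are abundant. Finally, cleared lysates contain only soluble protein, so a weaker band could reflect less cleavage, faster clearance or aggregation.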